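A repeatable PCR band with the right sequence seems to prove that a bacterial isolate carries a gene. Yet traces of stray DNA give that result too, and sequencing merely reads the same amplified traces. Counting gene copies per genome exposes the mistake. In general, confirmation is worth little when it inherits the weakness of the first test.

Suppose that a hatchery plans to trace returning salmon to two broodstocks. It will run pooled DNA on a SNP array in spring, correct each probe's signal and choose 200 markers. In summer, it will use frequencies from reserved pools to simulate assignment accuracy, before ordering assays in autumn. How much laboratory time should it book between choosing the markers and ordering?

Apparently none, since the test data will already exist. But the reserved pools, like the sequenced band, come through the very process that needs checking. PCR makes too much of a trace, whereas pools probably make too little of one, reading rare alleles as absent. Fst, a measure of genetic separation, can come out too high even when pooled and true frequencies correlate almost perfectly. The hatchery could then order too few markers for the accuracy it needs.

Evidence on the size of this error is thin, so the schedule needs a round of individual genotyping on fish from some of the pools. Calculating panel Fst both ways, against the same comparison stock, measures the inflation. The analyst should then reset apparently fixed frequencies from 0 and 1 to about 0.025 and 0.975, and move the broodstocks' frequencies closer until at least that much Fst is removed. The order should wait for a simulation using these deliberately cautious values.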